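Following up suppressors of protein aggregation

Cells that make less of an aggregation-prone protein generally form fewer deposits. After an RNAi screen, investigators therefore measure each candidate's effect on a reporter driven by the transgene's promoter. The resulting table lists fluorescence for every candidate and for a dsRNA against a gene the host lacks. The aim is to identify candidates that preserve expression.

Validate the reference dsRNA against untreated cells and a second, unrelated dsRNA before judging candidates. A short match to one host transcript may depress the reference, so equally repressive candidates pass, however precise the replicates.

Induce all three conditions identically and compare per-cell fluorescence across independent experiments. Close agreement supports the reference, while equal decreases with both dsRNAs favor a dose-matched baseline. If only the reference falls, multiply candidate ratios by its fraction of untreated signal, pending retesting against a clean control. Evidence on this bias is sparse, so its size must be measured locally.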